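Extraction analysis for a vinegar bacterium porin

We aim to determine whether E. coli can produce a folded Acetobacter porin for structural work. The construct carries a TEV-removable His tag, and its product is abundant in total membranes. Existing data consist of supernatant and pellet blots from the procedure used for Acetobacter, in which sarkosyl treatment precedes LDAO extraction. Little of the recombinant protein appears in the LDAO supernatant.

We will not score this insolubility as misfolding, because sarkosyl exposure can prevent later extraction in a foreign host. As support for that effect is limited, our primary comparison will be pretreated versus untreated total membranes, each extracted with LDAO, 1% SB3-14 or 5% Elugent. Every wash, supernatant and pellet will be blotted at equal membrane equivalents. Better release without pretreatment will select direct extraction, subject to a cleavage test, because SB3-14 can block TEV. Folding will be decided after purification, by gel filtration and heat-dependent gel mobility.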